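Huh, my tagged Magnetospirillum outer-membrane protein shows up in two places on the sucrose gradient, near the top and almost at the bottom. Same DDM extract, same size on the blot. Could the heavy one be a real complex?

It could, but my first bet is incompletely solubilised outer membrane. DDM often extracts outer membranes poorly, leaving protein in fragments with LPS or peptidoglycan that sediment a long way. Aggregation comes next, especially if the protein is overexpressed. All of these give the same band on an SDS blot, and the top pool is probably monomer or a small oligomer in micelles.

I'd test it in this order:

1. Clear the extract at 100,000 g for 30 minutes before loading, and blot the pellet too. Losing the heavy pool favours fragments or aggregates, although a complex of several megadaltons can also pellet. If the material is dark, hold it against a magnet first, since magnetosomes can carry membrane proteins down.
2. Check your existing fractions for LPS and the major porin. A heavy peak containing both, with many other bands, suggests membrane fragments.
3. Re-extract at 2 to 5 mg/mL protein with 2% DDM and 5 mM EDTA after lysozyme treatment, and try 2% octyl glucoside or 1% LDAO alongside. If your protein has an OmpA-like or other wall-binding domain, also try lysozyme after the detergent (0.5 mg/mL with EDTA, 15 minutes at 37 °C), since treating intact cells may leave wall fragments that tether it. A discrete peak surviving several conditions is encouraging. Disappearance is less conclusive, because real complexes can dissociate too.
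4. Compare boiled and unboiled samples of both pools. If your protein is a heat-modifiable barrel and only the light pool shows the folded form, the heavy one is probably misfolded, so lower the expression.
5. Rerun the heavy fraction after dialysing out the sucrose, with a shorter spin and standards such as thyroglobulin (19S) in a parallel tube. Keep about 0.03% DDM throughout the gradient, since omitting it can itself cause aggregation. A defined complex should give a reproducible, compact peak, whereas aggregates smear or pellet.

If it holds up, pull down the tag from the heavy fractions for mass spectrometry, with an untagged strain as the control, and look by negative stain. Specific partners or uniform particles would convince me. If you see vesicles or clumps instead, carry on with the light pool.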